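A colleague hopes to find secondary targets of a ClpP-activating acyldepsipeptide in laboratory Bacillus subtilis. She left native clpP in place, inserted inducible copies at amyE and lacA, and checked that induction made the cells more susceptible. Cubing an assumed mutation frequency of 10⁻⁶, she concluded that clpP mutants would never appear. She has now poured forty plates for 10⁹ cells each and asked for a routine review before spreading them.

Run a small pilot beside the parent first, spreading 10⁷ to 10⁸ cells per plate from independent cultures. Assume the frequency is still 10⁻⁶, which would put about 1,000 colonies on each plate at the proposed density.

Cubing treats every mutation as recessive. However, ClpP subunits from all three genes mix, and a commonplace missense defect in assembly can sequester wild-type protein in inactive rings. One altered copy can then protect the cell. Greater susceptibility shows that the inserts function, but does not show that they mask mutations.

Next, compare ClpP levels in both strains with neither additive, inducer alone, drug alone, and both. The drug-treated samples matter most, because the stress-responsive native promoter can then dwarf the inserts. Expect strong resistance from native mutations and intermediate resistance from insert mutations.

Measure inhibitory concentrations over a wide range, using inocula well below 10⁶ cells, and sequence each copy with its promoter before any genomes. Support for this comes from very little strain diversity, so let the pilot decide. If the frequency is unchanged, reconsider the design.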